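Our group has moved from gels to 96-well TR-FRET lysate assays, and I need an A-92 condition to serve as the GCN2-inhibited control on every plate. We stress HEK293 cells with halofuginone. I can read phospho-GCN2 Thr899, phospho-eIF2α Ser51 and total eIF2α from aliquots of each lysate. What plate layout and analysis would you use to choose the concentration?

Build the control around Ser51. A-92 can shut down eIF2α phosphorylation while GCN2 still phosphorylates itself, so a Thr899 curve may suggest failure or steer you to doses that stress the cells.

Put vehicle and twofold dilutions spanning 1.25 to 20 µM in replicate wells on both halves of a plate. Give one half halofuginone for your normal treatment time. The other half reveals whether A-92 alone raises Ser51 phosphorylation.

After background subtraction, normalize Ser51 to total eIF2α. Subtract the unstressed vehicle value from each stressed, A-92-treated value, then divide by the difference between stressed and unstressed vehicle. Your control is the lowest concentration that brings this fraction close to zero while its A-92-only wells stay at baseline or below. Keep it even if Thr899 reads high. A Ser51 curve that turns upward again probably signals overdosing.

This pattern has not been consistent across labs and may differ with halofuginone. Check it with stressed GCN2 knockout cells, which also supply your target level if another eIF2α kinase contributes.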